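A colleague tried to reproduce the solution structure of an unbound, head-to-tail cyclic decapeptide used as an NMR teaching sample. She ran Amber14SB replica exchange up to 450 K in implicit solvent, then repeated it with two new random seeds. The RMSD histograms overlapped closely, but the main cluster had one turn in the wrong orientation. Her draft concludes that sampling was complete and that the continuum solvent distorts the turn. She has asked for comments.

Changing the seed is the check nearly everyone reaches for, but it leaves every barrier in place. If reorienting this turn takes a concerted flip of adjacent ψ angles, all three runs could be stuck together, even at 450 K. The conclusion is therefore premature.

She should trace the turn's φ, ψ and ω angles through continuous replicas, looking for return trips. Above all, she should rerun with the same energy model and a ceiling high enough to produce repeated crossings. If the cluster shrinks at 300 K, trapping is implicated. Two further runs should change one thing each, using simulated tempering in one and Amber96 ψ terms in the other. Only continued dominance amid reversible crossings would justify blaming the model, and even that would not single out the solvent.

If she mainly needs a structure, she should run both Amber96 and Amber14SB with both samplers, pool equal numbers of 300 K frames, and take the largest cluster's centroid. Artifacts tend to be specific to a protocol, while the native fold tends to be shared. Meanwhile, her draft should describe torsional trapping as a likely but unconfirmed explanation.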